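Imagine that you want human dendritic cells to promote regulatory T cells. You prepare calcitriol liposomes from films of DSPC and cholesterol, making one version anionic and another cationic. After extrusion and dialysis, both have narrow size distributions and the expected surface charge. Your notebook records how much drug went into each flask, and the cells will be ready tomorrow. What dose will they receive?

They will get roughly a fiftieth of what your notebook implies. Whichever charge you choose, these saturated DSPC membranes retain about 2% of the calcitriol. Build them with unsaturated DOPC instead and about 60% stays, although size and zeta potential hardly change. So choose DOPC unless you need rigidity, and multiply your input by 0.6 when planning. That figure has limited support and may shift with your recipe. Measure calcitriol by reversed-phase chromatography before extrusion and after dialysis, allow for volume changes, and dose from what remains.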